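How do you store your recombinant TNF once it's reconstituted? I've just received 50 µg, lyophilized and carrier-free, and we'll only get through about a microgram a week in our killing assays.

Store it at −80°C in single-use aliquots with carrier protein, since dilute TNF sticks to plastic and loses activity with repeated thawing.

1. Spin the vial before opening, and check the datasheet for the recommended solvent, usually sterile water or PBS.
2. Add 250 µL to give 200 µg/mL. Leave it for 15 minutes and mix gently without vortexing.
3. Bring it to 2.5 mL with sterile PBS containing 0.1 to 0.5% low-endotoxin BSA, giving 20 µg/mL.
4. Dispense 50 µL into low-binding tubes, making about fifty 1 µg aliquots. If you assay twice a week, make them 25 µL instead.
5. Snap-freeze them. Thaw each on ice, keep it at 4°C for no more than a few days, and make working dilutions fresh in complete medium.

Your supply will last about a year, whereas suppliers often guarantee only three months after reconstitution. It generally keeps longer at −80°C, but run a full killing curve now and repeat it every few months. If the EC50 climbs, try early-passage cells before blaming the TNF, because their sensitivity drifts too.

If you need some carrier-free for labeling or coupling, freeze a few aliquots of the concentrated stock before adding BSA. A manual-defrost −20°C freezer will do for a few months if space is short.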